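When choosing a gamma dose to induce a target number of RAD-51 foci in C. elegans, it is natural to assume one focus per double-strand break and the standard yield of about 2.3 breaks per nucleus per Gy. That calculation gives too low a dose. In wild-type N2 hermaphrodites immunostained one hour after cesium-137 irradiation, mid-pachytene nuclei gain about 0.7 foci per Gy between 10 and 30 Gy, roughly a third of the prediction. Expect about a dozen foci at 10 Gy and 25 at 30 Gy, including endogenous ones. Counts also fall short at higher doses.

The cause isn't established. Fewer breaks may form, or some may be repaired quickly or without RAD-51, although the assay could also be missing foci. Do not report focus counts as break counts.

High doses also change where foci lie throughout pachytene. Normally about 80% sit on the arms, the outer thirds of each chromosome. This bias fades with dose and is lost at 60 Gy. At 100 Gy, foci favor the center and mid-pachytene axes are about a quarter longer.

Premeiotic and late pachytene nuclei show fewer foci than mid-pachytene nuclei. At 60 Gy, spo-11 and dsb-1 mutants match wild type in mid-pachytene, whereas rad-54, dpy-28 and met-2 mutants have more foci both with and without irradiation. Don't assume the yield carries over to doses below 10 Gy, males or tagged strains, or to other fixation times, antibodies, imaging methods, radiation sources or ages.

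1. Results differ between labs, so check your own yield first. Give 0, 10 and 30 Gy, stain the samples together, and count mid-pachytene foci in about six gonads per dose.

2. For a protocol that works, irradiate 22 to 24 hours after L4, fix one hour later, and count in deconvolved three-dimensional stacks with 0.2 micrometer steps. Where foci merge into tracks, divide track length by the mean diameter of a single focus.

3. If your slope is near 0.7 foci per Gy, first try dose in Gy ≈ (target foci − 5) / 0.7, within 10 to 30 Gy. Otherwise, use your own curve.

4. When foci should lie in their normal positions, use 30 Gy or less. This keeps the arm bias close to normal, whereas 60 Gy lowers the arms' share to about two thirds, an even spread.

Choose the dose from measured focus counts rather than from predicted break yields.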